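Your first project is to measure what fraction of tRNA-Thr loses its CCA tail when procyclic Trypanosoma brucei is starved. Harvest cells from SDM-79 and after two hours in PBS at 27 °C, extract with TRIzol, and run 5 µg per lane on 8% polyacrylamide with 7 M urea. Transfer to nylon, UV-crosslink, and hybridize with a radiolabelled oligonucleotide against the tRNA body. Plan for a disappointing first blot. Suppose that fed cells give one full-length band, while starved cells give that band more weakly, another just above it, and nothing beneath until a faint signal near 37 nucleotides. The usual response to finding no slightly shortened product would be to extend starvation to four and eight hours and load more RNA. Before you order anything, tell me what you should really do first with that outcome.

Longer starvation and heavier loading make sense only if the shortened tRNA is absent or too scarce to see. Yet the full-length band has weakened and a new one has appeared, so two hours has already changed something. Unequal loading cannot readily create a band in a new position. The faint signal near 37 nucleotides fits anticodon cleavage, but says nothing about CCA loss. Poor resolution could hide a three-nucleotide difference, though it would not explain the upper band.

That band could be aminoacylated tRNA, since acidic TRIzol extraction can preserve charging. However, increased charging in PBS would be surprising, and an ordinary alkaline gel tends to strip the amino acid. A precursor, an added tail or an altered modification is also possible.

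Dismissing the band on any of these grounds takes for granted that a shorter tRNA must run faster, which has not been shown for this molecule in this gel. Stable tRNA stems can survive 7 M urea, particularly in a cool gel, and residual structure can outweigh a small length difference. The upper band could therefore be the CCA-less product itself. A body probe cannot distinguish these possibilities, and an entire time course could be scored as negative with the product visible in every starved lane.

The cheapest informative comparison is with the same tRNA known to lack its tail. Fed RNA can supply this through three rounds of periodate oxidation, elimination and dephosphorylation after deacylation, which preserves the native modifications that a synthetic marker would lack.

The first step should be to rerun the existing fed and starved RNA, both deacylated, beside that trimmed standard, under the original conditions and on a hot, formamide-containing gel. If the upper band tracks the standard and drops below full length when fully denatured, it is very probably the sought product and can be quantified. Its identity is open for now, but confidence is high that this comparison should precede any longer starvation.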